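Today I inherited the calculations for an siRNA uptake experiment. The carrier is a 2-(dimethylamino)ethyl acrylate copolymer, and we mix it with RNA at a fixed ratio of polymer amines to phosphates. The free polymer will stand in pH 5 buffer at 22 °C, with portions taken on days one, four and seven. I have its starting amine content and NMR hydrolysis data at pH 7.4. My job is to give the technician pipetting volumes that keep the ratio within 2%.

Each volume depends on how much amine is still attached. Dividing the pH 7.4 rate by 250 would tell me to change nothing, but pH 5 slows hydrolysis only around sevenfold early and twentyfold afterwards. The quick first day alone could cost about 1.5%. I will therefore follow this buffer's release by NMR, frequently on day one and then daily, and fit separate early and late slopes to −ln(1 − x), where x is the fraction released. Each volume becomes V0(1 − x0)/(1 − x), using the starting values V0 and x0. New carboxylates also reduce net charge, so fresh stock is safer.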